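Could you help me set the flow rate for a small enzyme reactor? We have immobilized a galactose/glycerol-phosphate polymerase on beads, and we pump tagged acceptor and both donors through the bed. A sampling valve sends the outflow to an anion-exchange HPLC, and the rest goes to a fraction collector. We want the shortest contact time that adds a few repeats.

The natural first move is to slow the pump until a later peak appears, but that will probably overshoot. Retention falls with each galactose and rises with each glycerol-phosphate, so even chains carrying five new repeats may emerge alongside your feed. Choose the flow rate by electrophoresis instead.

1. Collect and quench outflow at several rates. Include runs with blank beads, without acceptor and with each donor alone, plus a soluble wild-type reaction.
2. Confirm that known short products separate from the feed on 25% polyacrylamide. Inject them as well, because the evidence for overlap is narrow and your column may differ.
3. Combine each fraction with one volume of 2 M sucrose and run it beside unreacted acceptor.
4. Record fluorescence if your tag permits, then stain with Alcian blue and silver.
5. Take the fastest flow that yields an acceptor-dependent ladder or smear distinct from the feed and single-transfer lanes.

Keep the online HPLC for checking single transfers and warning you when chains grow long.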